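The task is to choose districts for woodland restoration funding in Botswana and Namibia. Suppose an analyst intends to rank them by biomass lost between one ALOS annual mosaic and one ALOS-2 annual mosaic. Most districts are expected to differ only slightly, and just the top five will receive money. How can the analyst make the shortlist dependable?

The likely trouble is a ranking that follows satellite tracks. Stripes can give whole districts spurious losses, while a sensor offset distorts the totals. Working experience is that moisture accounts for only part of the disagreement between sensors.

To address this, cross-calibrate on stable woodland and rebuild each endpoint from several years, discounting years where their path segments show abnormal change. That screening is reasonable but not known to be better, so test it against straight averaging, and test existing moisture correction before dropping it. Allocate funding from the map with the weakest track edges and steadiest held-out stable sites.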